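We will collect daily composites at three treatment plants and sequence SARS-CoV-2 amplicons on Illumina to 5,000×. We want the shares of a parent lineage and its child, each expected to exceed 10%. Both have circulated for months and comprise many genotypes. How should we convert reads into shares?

Depth is the usual worry, but 5,000× is ample for lineages this common. The harder matter is choosing references for varied groups. Whenever a baseline is assumed, departures from it get counted in the result. In flies, two copies of an eye-colour reporter can inexplicably give far more than double the pigment, so assuming a doubling hides gene silencing.

One barcode per lineage would be such a baseline. Real genomes carry additional mutations, sometimes a neighbour's, so either lineage could gain at the other's expense, unnoticed by depth checks or bootstraps. Estimate individual haplotypes before grouping them:

1. Give WEPP the reads, primer positions, reference genome and a complete mutation-annotated tree covering your dates.
2. Mask bases below Phred 20 and alleles below 0.5%.
3. Fit haplotype proportions, then sum by lineage.
4. Pool parent and child if indistinguishable haplotypes span both.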